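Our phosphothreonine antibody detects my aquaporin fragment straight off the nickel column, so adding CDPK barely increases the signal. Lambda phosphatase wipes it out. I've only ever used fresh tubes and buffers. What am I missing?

Your fragment is most likely being phosphorylated in the expression host, so fresh tubes and buffers wouldn't help. That is common in yeast and insect cells. It is less expected in E. coli, unless you coexpress a kinase, but it can happen even to a fragment with no kinase domain. The existing phosphate raises your background and may occupy the sites CDPK would use. The lambda result supports real phosphate, provided a His blot shows that the fragment survives the treatment.

The fix is to dephosphorylate it first. Treat the eluate, exchanged into phosphate-free buffer, with lambda phosphatase and 1 mM MnCl2 for 30 to 60 minutes at 30 °C. Rebind it to nickel, wash well and exchange into kinase buffer. Check that your phosphatase isn't His-tagged, and add 1 mM activated orthovanadate to suppress carryover. Blot the repurified batch, since removal can be incomplete, and use that one batch for all comparisons. Then try CDPK for 0, 10, 30 and 60 minutes with 10 mM MgCl2, 200 µM ATP and 0.1 to 0.5 mM free calcium, alongside no-kinase, no-ATP and EGTA controls. Count only the increase over time zero as CDPK activity.

You may also be using the wrong antibody. The best-characterised CDPK sites in aquaporins are serines, so the kinase could be working well while you watch an unrelated threonine, possibly in the tag or linker. Run the same samples on a Phos-tag gel and detect with anti-His. A CDPK-dependent shift without a rise in phosphothreonine signal points to serine, or to a threonine your antibody can't recognise. An untreated lane also shows how much of the starting material is modified, since a few percent can give a strong blot.

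Less likely, the signal belongs to a host phosphoprotein of similar size. An empty-vector preparation taken through the same column will reveal that, and an extra ion-exchange or gel-filtration step should remove it.

If the stripped fragment shows no change by either readout, test the CDPK on syntide-2 or histone to confirm it is active. The most decisive fallback is radiolabelled ATP, which reports only newly added phosphate, whatever the residue, although occupied sites still reduce incorporation. Mass spectrometry before and after the reaction can then identify the sites.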